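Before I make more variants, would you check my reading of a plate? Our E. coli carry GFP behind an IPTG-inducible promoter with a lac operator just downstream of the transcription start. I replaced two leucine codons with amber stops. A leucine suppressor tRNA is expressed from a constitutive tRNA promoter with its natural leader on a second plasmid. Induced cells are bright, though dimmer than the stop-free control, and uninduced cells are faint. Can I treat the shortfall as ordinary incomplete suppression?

Readings like these arise because, at each amber codon, the suppressor competes with release factor 1. Only ribosomes that pass both stops make full-length GFP, so even a healthy suppressor usually gives less signal than a stop-free gene.

A downstream operator would worry me if it were transcribed as part of the tRNA precursor. That extension can inactivate a suppressor despite the presence of RNase P, and the remedy is a hammerhead ribozyme that cuts exactly at the tRNA's 5′ boundary. Your operator is on the GFP message. The tRNA comes from a separate gene with a normal leader, so keep that cassette as it is and interpret the plate in the usual way.

Subtract the medium blanks, divide fluorescence by optical density, and correct for the autofluorescence of reporter-free cells. Divide the induced amber value by the induced stop-free value to get the fraction retained. Include the amber reporter without the suppressor to confirm that the signal depends on the tRNA, repeat with independent colonies, and go on to your other variants.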